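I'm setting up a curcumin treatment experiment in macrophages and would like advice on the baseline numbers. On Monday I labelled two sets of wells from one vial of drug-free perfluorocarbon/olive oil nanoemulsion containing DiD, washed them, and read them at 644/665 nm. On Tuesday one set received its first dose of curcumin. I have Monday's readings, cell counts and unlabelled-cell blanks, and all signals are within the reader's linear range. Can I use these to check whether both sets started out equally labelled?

Yes, you can compare them directly. Curcumin can dim DiD when they occupy the same droplets, despite their widely separated spectra, and that matters when a loaded emulsion is compared with a drug-free one. Your wells were all labelled from one drug-free vial and read before any curcumin was added, so it cannot have affected these numbers.

Subtract the unlabelled-cell blank from each of Monday's readings and divide by that well's cell count. Then report the ratio of the two group means with its confidence interval. This baseline needs no brightness correction or change of dye.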